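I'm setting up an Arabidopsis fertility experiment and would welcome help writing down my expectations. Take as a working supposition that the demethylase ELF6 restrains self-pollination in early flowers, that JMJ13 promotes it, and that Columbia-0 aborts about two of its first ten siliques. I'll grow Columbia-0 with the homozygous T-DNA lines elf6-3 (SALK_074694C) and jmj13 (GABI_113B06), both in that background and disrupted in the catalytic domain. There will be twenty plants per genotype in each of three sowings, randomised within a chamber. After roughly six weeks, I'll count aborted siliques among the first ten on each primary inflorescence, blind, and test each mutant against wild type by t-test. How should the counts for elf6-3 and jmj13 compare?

Expect elf6-3 to have fewer aborted siliques than Columbia-0, and jmj13 to have more. With wild type at about two in ten, elf6-3 should average roughly zero to one, while jmj13 should lie above two. Your supposition gives the direction of each change but doesn't fix its size.

Both insertions disrupt the catalytic domain, so they should remove demethylase activity. Losing ELF6 lifts a restraint on self-pollination, allowing more of the earliest flowers to set seed. Losing JMJ13 removes something that promotes it, so more of those flowers should remain unfertilised and leave short, empty siliques.

T-DNA lines can carry extra insertions or rearrangements, and it is reasonable to ask whether these could upset the prediction. An extra insertion would have to be present in your stock, affect early fertility, and push hard enough in the opposite direction to cancel the intended mutation. That is unlikely for one or two additional hits scattered across the genome. Translocations can cause semisterility, but chiefly when heterozygous, and they typically leave gaps in the seed set of siliques all along the stem. Neither possibility gives you reason to expect a different order from these homozygous lines.

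Your replication should resolve a moderate difference. If the standard deviation is roughly 1.3 siliques per plant, sixty plants per genotype give a standard error of about 0.25 for each comparison, so a shift of one silique should be clear, provided the sowings broadly agree. The elf6-3 counts can fall by only about two and will bunch near zero, whereas jmj13 has much more room to rise and may give the larger contrast. Randomisation and blind scoring protect both comparisons.

For your written expectation, put elf6-3 lowest, Columbia-0 in the middle and jmj13 highest, with that order recurring in all three sowings.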